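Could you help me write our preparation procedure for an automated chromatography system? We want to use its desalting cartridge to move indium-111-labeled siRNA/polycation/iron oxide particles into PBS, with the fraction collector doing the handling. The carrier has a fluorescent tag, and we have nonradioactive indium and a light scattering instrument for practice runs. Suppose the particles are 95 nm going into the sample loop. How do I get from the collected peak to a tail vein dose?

Plan to pass the collected peak through a sterile 0.22 µm filter and dose from the filtrate's measured concentration, with a practice run to settle whether your system needs the filter. The 95 nm reading describes only what enters the loop. One PEG-coated iron oxide formulation of this kind, labeled with nonradioactive indium, comes off PD-10 columns in PBS with a second population in the micron range. That isn't established for your cartridge, but particles so large could lodge in lung capillaries, and a clean radioactivity trace would not exclude them.

1. Label a practice batch with nonradioactive indium and divide it. Send one portion through the system and hold the other in labeling buffer.

2. Measure both by light scattering, unfiltered, at the same concentration and the same time after labeling. Large particles in the processed portion alone mean that your desalting step creates them. If the final pool has none, desalting alone is adequate for size.

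3. If they are present, confirm that the main population is still well below 220 nm, since a membrane can remove much of a product close to its pore size. Then filter the pool. PVDF is a workable choice. For the PD-10 preparation, expect a single population near 80 nm and roughly 80% recovery over this step.

4. Make a fluorescence calibration curve from your own particles and read the final solution against it for each batch. Labeling, desalting and filtering can together lower concentration about twentyfold, depending on volumes and pooling. The reading follows the carrier, so it would miss selective loss of siRNA.

5. Multiply the dose per kilogram by the mouse's mass in kilograms and divide by the measured concentration.

6. Check this volume against your approved injection limit and measure the activity it contains. When both are acceptable, fill the syringes.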